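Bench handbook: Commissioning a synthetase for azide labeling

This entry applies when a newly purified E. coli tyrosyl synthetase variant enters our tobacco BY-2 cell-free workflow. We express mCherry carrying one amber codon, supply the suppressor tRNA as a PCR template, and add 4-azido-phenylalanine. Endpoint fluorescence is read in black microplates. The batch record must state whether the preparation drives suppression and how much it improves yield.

Most people begin by leaving out the amino acid and watching fluorescence fall. That checks for readthrough with natural amino acids, but an inactive preparation can pass. BY-2 lysate can use the azide without added synthetase, probably because its own enzymes load the suppressor tRNA. Acceptance therefore depends on outperforming a synthetase-free reaction.

1. Assemble replicate complete reactions (C) with 5 mM azide, 25–75 nM tRNA template and 1–5 µM synthetase. Use purified protein. Lysate still expressing the enzyme can cost nearly all the yield, probably by competing for expression machinery.

2. Assemble matching reactions with storage buffer replacing the synthetase (H). Keep both azide and tRNA template, because the host route needs them. Never skip these wells.

3. Add an azide-free reaction to check natural readthrough, a template-free blank to measure background, and mCherry without the amber codon (R) to set the scale.

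4. Subtract the blank throughout. Record total suppression as C/R, host-only suppression as H/R, and enzyme gain as (C − H)/R. The routes share tRNA and ribosomes, so the gain gives neither a catalytic rate nor the enzyme's share of product.

5. Accept the preparation only when C reproducibly exceeds H. Equal signals or a flat titration may reflect inactive or masked enzyme, so do not record "enzyme in excess." If both approach R, reduce azide or tRNA template and titrate again, including zero enzyme.

6. Cross-check with O-propargyl-tyrosine if the variant accepts it, since enzyme-independent incorporation has been reported only for the azide. Give it its own omission controls.

7. Confirm incorporation by click labeling or mass spectrometry, remembering that neither identifies the charging enzyme.

8. Repeat the controls whenever the analogue, tRNA or lysate changes, because evidence for host charging is sparse and based on fluorescence alone. Where H equals background, amino acid omission suffices.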